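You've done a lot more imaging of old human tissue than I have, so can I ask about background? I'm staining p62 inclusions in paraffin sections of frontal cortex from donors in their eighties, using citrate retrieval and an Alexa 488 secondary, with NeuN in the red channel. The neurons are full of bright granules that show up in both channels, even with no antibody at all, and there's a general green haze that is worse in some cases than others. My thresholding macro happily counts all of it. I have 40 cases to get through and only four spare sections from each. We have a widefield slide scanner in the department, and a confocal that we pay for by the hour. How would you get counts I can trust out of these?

I'd switch to chromogenic p62 staining and use the slide scanner in brightfield. The granules are lipofuscin and the haze is probably fixation-related autofluorescence, and DAB sidesteps both.

1. Optimise on surplus tissue first, including a known positive and a long-fixed case, to preserve your spares.
2. Keep citrate retrieval, block with 3% hydrogen peroxide for ten minutes, and use an HRP polymer, a fixed DAB time and light haematoxylin. Include a no-primary control, since lipofuscin can look faintly yellow-brown.
3. Stain one section per case, mixing groups across batches.
4. In QuPath, outline grey matter, separate the stains, and count inclusions per square millimetre using size and intensity limits. Check against blinded manual counts in about eight cases, then lock the settings.

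If you need NeuN to assign inclusions to neurons, move p62 to Alexa 647 and quench with TrueBlack, using an aqueous mountant. Sudan Black is cheaper but adds far-red background. Leave green unstained and image it to flag residual lipofuscin, rejecting objects bright in both green and far-red. Check that the scanner has a Cy5 filter, and pay for the confocal only to spot-check doubtful objects.

Record fixation times if available, because the haziest cases may also stain weakly for p62 and NeuN.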